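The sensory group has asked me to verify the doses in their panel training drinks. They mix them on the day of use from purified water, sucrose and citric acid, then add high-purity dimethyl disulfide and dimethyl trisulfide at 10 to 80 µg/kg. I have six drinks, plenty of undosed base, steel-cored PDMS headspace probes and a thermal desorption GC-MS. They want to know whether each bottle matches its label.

My first question is whether there is any methanethiol here. When there is, steel-cored probes can miss it and may give excess polysulfide signal, perhaps through oxidation on the metal. That would send me to a thin film paired with a glass-jacketed stir bar. But these drinks are freshly mixed from known ingredients, and none is a thiol. I only need the two sulfides, so I will use the PDMS probes, which are adequate and often more repeatable.

1. I will condition the probes as the supplier directs and run undosed base to check for carryover.
2. I will prepare standards in that base from 5 to 100 µg/kg, bracketing the labelled doses.
3. For every standard and drink, I will seal 3 g with internal standard in a 20 mL vial, in triplicate, keeping the probe at the same headspace depth.
4. I will extract at 40 °C for 120 minutes.
5. I will desorb splitless at 50 mL/min, holding at 30 °C for 1.5 minutes, ramping at 100 °C/min to 240 °C and holding for five minutes.
6. I will collect on Tenax TA at −10 °C, then heat the trap to 240 °C for five minutes, injecting splitless onto a 60 m wax column. These settings are serviceable, though not optimized.
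7. I will plot the ratio of analyte to internal standard area against concentration. With slope S and the lowest standard's response standard deviation σ, my detection limit is 3σ/S and my quantitation limit is 10σ/S.

Sampler performance has not been consistent across laboratories, so I will confirm recovery on our instrument with an independently prepared 10 µg/kg spike. Provided that passes, I will report each bottle's mean and spread beside its labelled dose, taking the trisulfide result at face value.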